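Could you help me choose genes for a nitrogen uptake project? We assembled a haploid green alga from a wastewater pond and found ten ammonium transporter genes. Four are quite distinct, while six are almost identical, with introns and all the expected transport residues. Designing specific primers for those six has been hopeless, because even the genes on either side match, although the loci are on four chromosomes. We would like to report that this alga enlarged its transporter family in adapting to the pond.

The matching neighbors are the clue. Something much larger than a transporter gene has multiplied, and in a haploid, alleles are an unlikely explanation. Large integrated DNA viruses can carry host-like genes, complete with introns and conserved residues, so a gene count may really be counting insertions. Evidence for such inflation is still thin, so test it directly.

1. Compare the six regions with known endogenous viruses and repeats.
2. If the unit is unknown, build a consensus from genomic BLASTN matches and walk outward until the loci diverge. Aim for three supporting loci throughout, possibly over hundreds of kilobases.
3. Search its proteins with profiles of viral polymerase, capsid and envelope proteins, since identity can be below 30%.
4. Map it back and calculate unit copies as nonoverlapping matched length divided by consensus length.
5. Compare that number with six, and check that each transporter lies inside a unit.

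If all six are viral cargo, report four host transporters and six virus-borne copies. Whether the latter help the alga take up nitrogen would need its own experiments.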